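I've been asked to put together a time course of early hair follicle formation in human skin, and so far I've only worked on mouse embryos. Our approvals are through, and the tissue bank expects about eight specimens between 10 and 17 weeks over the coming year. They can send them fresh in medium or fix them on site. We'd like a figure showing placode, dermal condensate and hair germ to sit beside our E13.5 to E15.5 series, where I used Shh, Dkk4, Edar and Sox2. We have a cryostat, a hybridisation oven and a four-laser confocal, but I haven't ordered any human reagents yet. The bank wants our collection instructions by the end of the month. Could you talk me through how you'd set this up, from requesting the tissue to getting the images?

I'd use multiplex RNAscope on fixed-frozen skin. Request scalp, eyebrow and back, since the trunk lags and one donor can provide several stages. Prioritise 10 to 14 gestational weeks, confirming the bank's dating convention.

Have them fix 5 mm pieces flat in 4% paraformaldehyde for 24 hours at 4°C, then ship in cold PBS, recording site, age and delay to fixation. Sink in 30% sucrose, embed on edge in OCT and cut 12 µm serial sections, baking and post-fixing to prevent lifting.

Order human SHH, FGF20, EDAR and SOX2 probes. FGF20 replaces DKK4, which will probably be undetectable in uncultured human placodes. To show that difference, also request one fresh piece and validate the DKK4 probe after 20 hours' culture with 250 ng/mL WNT3A plus 500 ng/mL RSPO2, which induce it.

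Check each specimen with PPIB and dapB first. Four lasers comfortably cover DAPI plus three genes, so alternate SHH/EDAR/SOX2 with SHH/FGF20/SOX2. Collect 40× stacks and match to mouse by morphology, remembering that SOX2 misses the earliest human condensates and also labels epidermal Merkel cells.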